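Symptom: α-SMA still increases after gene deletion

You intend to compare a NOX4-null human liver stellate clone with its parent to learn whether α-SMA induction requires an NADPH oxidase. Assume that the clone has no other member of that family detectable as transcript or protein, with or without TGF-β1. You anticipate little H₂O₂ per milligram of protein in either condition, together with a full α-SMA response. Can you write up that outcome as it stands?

The usual approach is to read continued activation in a knockout as evidence of independence, and its weakness is that a surviving oxidase may be doing the work. Human stellate cultures can lose the TGF-β-induced peroxide increase along with NOX4 and still activate through NOX1, whose expression need not change. In cells like those, you would compare absolute H₂O₂ across genotypes and use siRNA against the remaining enzyme before drawing a conclusion.

Not every lab sees the same behaviour, so check this against your own clone's profile. An oxidase that was present but unchanged would remain a suspect. In your clone, however, none is detectable, even after stimulation, so there is no substitute to silence. Your peroxide values are also absolute, so the low readings are not a product of scaling to vehicle.

Carry out the parent-versus-clone comparison as planned, without adding a second knockdown. On the outcome you anticipate, report that this clone induces α-SMA without an NADPH oxidase, and include the expression profile as support.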